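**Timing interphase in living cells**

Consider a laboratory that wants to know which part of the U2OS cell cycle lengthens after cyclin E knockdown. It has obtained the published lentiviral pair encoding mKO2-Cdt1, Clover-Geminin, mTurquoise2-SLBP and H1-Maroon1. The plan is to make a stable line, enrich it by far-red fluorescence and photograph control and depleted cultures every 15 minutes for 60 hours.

The far-red signal comes from a linker histone fusion, and enriching for it selects a protein that can impair U2OS proliferation when stably expressed from a lentivirus. The knockdown would then be judged against a possibly distorted baseline. Because H1-Maroon1 serves to show mitotic condensation, interphase timing loses nothing by its removal.

Modify the plasmids before producing virus. Verify the EcoRI sites, cut the fusion out of the SLBP vector, purify and close the backbone, and confirm it by sequencing. Give this vector neomycin resistance and the other hygromycin resistance. Following double transduction, select for four to seven days at doses set by kill curves.

Next, sort an asynchronous culture, displaying Geminin against SLBP with Cdt1 as color. Cycling G1 cells show little Geminin, moderate SLBP and modest Cdt1. Reject the Geminin-low group with maximal Cdt1 and SLBP, since many of its members have left the cycle.

The growth defect is only sparsely documented, and its mechanism is unsettled. Validate the finished line against parental growth and DNA content, and record a 60-hour pilot.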